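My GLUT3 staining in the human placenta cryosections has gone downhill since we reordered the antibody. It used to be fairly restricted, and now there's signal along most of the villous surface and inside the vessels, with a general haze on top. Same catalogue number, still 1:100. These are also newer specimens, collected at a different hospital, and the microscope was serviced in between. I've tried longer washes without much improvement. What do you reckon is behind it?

My best bet is the new antibody lot, either more concentrated or less specific, especially if it's polyclonal. Compare lot numbers and concentrations, then titrate from 1:100 to 1:800. It may be picking up GLUT1, which is so abundant in syncytiotrophoblast and red cells that even weak cross-reactivity could give your pattern.

Next come the specimens. Delayed freezing, different fixation or more retained blood can add haze and vascular signal. Placenta is also rich in endogenous IgG and Fc receptors, so use a secondary cross-adsorbed against human IgG and block with 5 to 10% serum from its host. Ask the hospital how they rinse and freeze the tissue, and about gestational age, since GLUT3 varies across pregnancy. Some intravascular signal may be real, as neutrophils and platelets express it.

The microscope is least likely, because it would change brightness more than pattern. Check the settings against an old image's metadata.

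To separate these, stain an old and a new specimen together, each with a no-primary control, adding the old antibody if any remains. If the old tissue now looks bad only with the new primary, it's the lot. If only the new tissue looks bad, it's the specimens. Signal without primary means secondary binding or tissue background. Include a human blood smear, where red cell staining only with the new primary would suggest GLUT1. Don't score the new signal as GLUT3 until this is settled.

If dilution fades everything without restoring the pattern, send the supplier your comparison images and request the previous lot, or switch to a knockout-validated monoclonal.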